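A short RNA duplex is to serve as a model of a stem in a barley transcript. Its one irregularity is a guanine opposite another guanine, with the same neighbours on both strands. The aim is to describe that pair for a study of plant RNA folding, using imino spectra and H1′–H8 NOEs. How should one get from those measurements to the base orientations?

Initial NOE buildup scales as 1/r⁶, so syn's shorter H1′–H8 distance gives stronger signals. But peak height also falls as lines widen. Weakness therefore implies anti only with sharp, full-intensity peaks. Likewise, imino visibility requires slow solvent exchange, which doesn't guarantee bonding.

Symmetrically flanked G–G mismatches can show broadening at pH 5.4, so check this stem. Vary temperature well below melting, then record a short-mixing NOESY where H8 is narrowest. If that remains ambiguous, try N1-methylguanosine at one mismatch position. Because methylation might impose syn, assign native syn from its downfield C8 only when the other iminos match the unmodified duplex.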